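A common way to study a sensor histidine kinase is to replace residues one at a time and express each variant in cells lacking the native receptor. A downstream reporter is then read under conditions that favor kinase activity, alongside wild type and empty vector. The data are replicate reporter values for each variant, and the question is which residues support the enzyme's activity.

Consider how a reporter value arises. The kinase phosphorylates itself, the phosphate passes to a regulator, and the regulator controls transcription. Write the output as R = f(a × E), where a is activity per molecule and E is receptor abundance. Once enough regulator is phosphorylated to give the full response, f is flat. If this happens at a × E = T, wild-type output tells you only that a ≥ T/E.

A severely impaired enzyme may satisfy that inequality, especially if a plasmid raises E. Replicates refine R and a Western blot estimates E, but neither recovers a from a flat curve. You must measure it directly.

1. Treat normal-looking mutants as unresolved, and check receptor abundance in defective ones.
2. Purify the variants, normal-looking ones first, with wild type and a control whose phosphoaccepting histidine is replaced by alanine. If the kinase has its own receiver domain, replace the accepting aspartate with alanine in every construct.
3. Run a wild-type time course to find the linear range, since slow enzymes can catch up at late times.
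4. Incubate equal amounts of protein with [γ-32P]ATP, sample within that range, and run SDS-PAGE. Measure label by autoradiography and protein by Coomassie staining. Repeat at least three times.
5. Plot background-subtracted label per protein against time. Relative activity = mutant slope / wild-type slope.
6. Set a cutoff outside the variation among wild-type preparations. One half is a reasonable but arbitrary start.

Activity below the cutoff marks an important residue, masked in vivo if the reporter was normal. Only normal results in both assays justify "unimportant under these conditions." A confidence interval spanning the cutoff leaves the call unresolved. So does a defective reporter with normal labeling, which calls for phosphotransfer, phosphatase and localization tests.

Check weak variants for aggregation by size-exclusion chromatography. If one works in cells but seems dead in vitro, suspect purification damage or poor assay sensitivity.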